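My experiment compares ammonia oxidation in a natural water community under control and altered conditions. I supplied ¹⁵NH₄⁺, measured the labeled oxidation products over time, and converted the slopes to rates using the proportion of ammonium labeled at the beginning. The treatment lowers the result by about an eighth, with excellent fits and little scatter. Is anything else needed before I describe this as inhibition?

Yes, you need to rule out unequal dilution of the tracer. Communities regenerate unlabeled ammonium, and a treatment that accelerates this can lower your estimate by an eighth without affecting oxidation. Good fits and low scatter would look much the same either way.

Incubate again, measuring the labeled proportion of ammonium at every time point under both conditions. Divide each product slope by that bottle's proportion averaged over time, and claim inhibition only if the difference remains. Otherwise, present your existing rates as apparent, noting that dilution could explain the gap.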